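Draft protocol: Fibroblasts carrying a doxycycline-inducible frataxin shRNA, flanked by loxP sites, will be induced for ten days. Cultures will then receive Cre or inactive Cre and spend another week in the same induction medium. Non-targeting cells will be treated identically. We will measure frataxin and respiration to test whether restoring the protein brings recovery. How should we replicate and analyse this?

Comments: Reversing an induced defect can mislead if it also removes a stress that only deficient cells feel. Doxycycline inhibits mitochondrial translation, so its withdrawal may pass for rescue. Reports are mixed, and anyone relying on withdrawal should check by restoring the protein with the drug still present.

That confusion requires drug exposure to change. Here Cre ends the knockdown, and both arms stay in induction medium, so drug relief cannot separate them. The ordinary factorial analysis applies.

1. Run independent inductions, choosing their number from pilot variance.
2. Include all four groups on each plate.
3. Normalize respiration to cell number, and average technical wells.
4. Test the hairpin × Cre interaction, with induction run as a block.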